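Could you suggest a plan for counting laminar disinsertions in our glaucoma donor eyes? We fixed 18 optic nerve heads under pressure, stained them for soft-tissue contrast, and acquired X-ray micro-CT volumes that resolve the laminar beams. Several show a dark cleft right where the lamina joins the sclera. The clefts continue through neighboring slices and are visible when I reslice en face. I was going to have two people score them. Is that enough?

A rushed count could include dissection tears or poorly stained tissue, so have both readers check for cut edges and uneven contrast. Otherwise, your plan is sound. In conventional OCT, scleral birefringence can imitate a cleft at this site by changing the light's polarization. Your volumes were made with X-rays, so that concern does not apply.

Mask the readers to donor history, agree on a minimum size, and trace each cleft in orthogonal planes. Settle disagreements by consensus and report the accepted clefts as disinsertions.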